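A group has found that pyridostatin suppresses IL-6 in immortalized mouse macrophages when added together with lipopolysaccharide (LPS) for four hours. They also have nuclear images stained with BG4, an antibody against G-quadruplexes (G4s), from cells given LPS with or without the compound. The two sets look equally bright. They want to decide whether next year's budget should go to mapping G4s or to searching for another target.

The decision depends on what those images can reveal, so begin with how the signal arises.

Let V be the nuclear BG4 intensity with vehicle. Let P be the change caused by pyridostatin, L the change caused by LPS, and I any further change from combining them. The four possible readings are:

- Vehicle gives V.
- Pyridostatin gives V + P.
- LPS gives V + L.
- Both give V + P + L + I.

Subtracting the group's two conditions leaves P + I, which equals P only if I is zero. In macrophages, however, LPS given with or before pyridostatin can cancel essentially the whole rise. I is then about −P, so an active compound gives no difference, even while co-treatment suppresses cytokines.

To isolate P, subtract the first reading from the second. The procedure follows:

1. Confirm that the cytokine assay's dose leaves cells viable with LPS present, since the combination can be more toxic.
2. Treat the same line with that dose or vehicle for four hours, without LPS.
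3. Stain with BG4 and measure intensity per nucleus.
4. In each of three independent experiments, calculate R = treated mean / vehicle mean. Since R = 1 + P/V, values consistently above one support stabilization.
5. If space allows, run both LPS conditions alongside. Then I = both − LPS alone − pyridostatin alone + vehicle.

The last step is useful because the interaction is unexplained and the evidence for it comes from a single macrophage line.

If R consistently exceeds one, G4 mapping remains a reasonable investment, although the stain proves neither that G4s stay elevated during co-treatment nor that they cause the IL-6 change. If R stays near one, check the staining and the compound before pursuing other targets. The existing images alone cannot justify redirecting the budget.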